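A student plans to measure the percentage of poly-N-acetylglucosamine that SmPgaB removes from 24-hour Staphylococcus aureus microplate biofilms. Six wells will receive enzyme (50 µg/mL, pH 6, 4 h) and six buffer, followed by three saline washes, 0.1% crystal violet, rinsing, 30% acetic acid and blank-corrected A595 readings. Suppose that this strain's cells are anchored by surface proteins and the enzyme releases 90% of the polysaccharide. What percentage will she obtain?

The figure she gets depends on what holds the dye in the well. Crystal violet is a cation that binds cell walls, nucleic acids, proteins and other negatively charged material, so A595 mainly reports attached biomass. Poly-N-acetylglucosamine is neutral to positively charged, owing to partial deacetylation, and takes up relatively little. The stain works as a proxy for this polymer when digesting it makes the cells fall off. In your strain, surface proteins will keep them attached.

We can put rough numbers on that. A well might hold 10⁸ cells, amounting to a few tens of micrograms of dry material, against perhaps a few micrograms of polysaccharide. Even if the polymer accounted for a generous 10% of the staining, removing 90% of it would lower A595 by only 9%. For her to read 90%, virtually all the dye would have to be bound to the polymer, or to cells that leave with it. The enzyme supply and the four-hour incubation are not the limitation, since we are given that the digestion succeeds.

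The three washes might dislodge some additional cells from the loosened matrix. That could add a modest loss, but protein anchoring makes wholesale detachment unlikely, and the buffer wells undergo the same washing.

She will therefore probably obtain an apparent removal near zero, roughly 0–10% and possibly indistinguishable from the buffer wells, despite the true 90% release. She could easily conclude that the enzyme is inactive. To obtain the percentage she wants, she should measure the polysaccharide itself, for example by extracting the residual biofilm from treated and buffer wells and running an anti-PNAG dot blot against a dilution series, with proteinase K treatment to remove protein A. She can keep crystal violet as a separate measure of attached biomass.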